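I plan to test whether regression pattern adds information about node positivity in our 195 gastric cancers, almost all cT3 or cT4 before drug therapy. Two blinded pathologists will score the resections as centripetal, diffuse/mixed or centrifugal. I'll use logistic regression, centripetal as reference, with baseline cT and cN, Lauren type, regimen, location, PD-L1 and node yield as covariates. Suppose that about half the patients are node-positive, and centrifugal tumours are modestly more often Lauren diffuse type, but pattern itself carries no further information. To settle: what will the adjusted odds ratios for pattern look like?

Logistic regression was built for independent cases with a yes-or-no outcome, and it relies on having enough of both outcomes and on the predictor of interest varying apart from the covariates. Your cohort fits reasonably well. With about 97 patients in each outcome and perhaps 12 to 15 coefficients, estimates may be slightly exaggerated, but that won't create an association.

I did wonder about collinearity, since cT and cN tend to travel together and your cT range is narrow. However, that mainly makes their own coefficients imprecise. It would destabilise the pattern estimates only if the covariates together predicted pattern closely, and a modest link with Lauren type falls well short. Even if they explained a fifth of the variation in pattern, its standard errors would grow by only about 12%. Merging the few lower-stage cases with cT3 avoids sparse categories.

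Lauren type could also confound the comparison. If diffuse-type cancers are more often node-positive, the crude centrifugal odds ratio will sit somewhat above 1, but including Lauren type in the model removes that contribution.

On your supposition, then, both adjusted odds ratios should be near 1, with confidence intervals that will usually include 1. With reasonably balanced groups, a rough 95% interval around an estimate of 1 would be 0.45 to 2.2, so point estimates of 0.7 or 1.4 would be unremarkable. A likelihood ratio test for adding pattern, on two degrees of freedom, will most likely show no improvement.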